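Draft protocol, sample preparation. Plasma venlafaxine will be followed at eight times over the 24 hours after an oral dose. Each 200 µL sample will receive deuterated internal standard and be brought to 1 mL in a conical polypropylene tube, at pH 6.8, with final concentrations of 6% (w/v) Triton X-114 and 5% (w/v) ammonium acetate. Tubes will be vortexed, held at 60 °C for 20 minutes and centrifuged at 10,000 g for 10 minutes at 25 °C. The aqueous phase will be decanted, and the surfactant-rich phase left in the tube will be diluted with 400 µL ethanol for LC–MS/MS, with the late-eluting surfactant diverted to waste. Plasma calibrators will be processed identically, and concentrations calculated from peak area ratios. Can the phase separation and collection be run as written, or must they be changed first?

Decanting only works if the surfactant-rich phase lies at the bottom, so density is my first concern. Triton X-114 is typically about 1.05 g/mL, and enough of a heavy salt can make it float. Ammonium acetate adds little density, though. A 5% solution is typically near 1.01 g/mL, and plasma diluted fivefold adds only a few thousandths. The hydrated surfactant phase should still sink, and 60 mg of surfactant should give a visible, viscous layer in the cone.

Could the phases remix during the spin at 25 °C? The usual cloud point is about 23 °C, which looks close, but this salt should lower it. The tubes also enter the centrifuge warm, and a compacted layer redissolves slowly without mixing. I see no reason to require a heated rotor.

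Venlafaxine is mostly protonated at pH 6.8, so extraction may be incomplete, and decanting will leave slightly variable amounts of liquid behind. However, the deuterated standard is present before separation and should follow the drug through both, preserving the ratio. The plasma calibrators undergo the same heating and carry the same surfactant load, so recovery and ion suppression should be comparable too.

Samples from dosed subjects will also contain metabolites that the calibrators may lack. The main one, O-desmethylvenlafaxine, has a different mass, and neither it nor its glucuronide would regenerate venlafaxine on warming. Changes in plasma lipids over the day could shift partitioning a little, but again the internal standard should shift with it.

None of these concerns undermines the procedure, and I am fairly confident it will give a lower phase that stays behind on decanting. Run the separation and collection as written.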